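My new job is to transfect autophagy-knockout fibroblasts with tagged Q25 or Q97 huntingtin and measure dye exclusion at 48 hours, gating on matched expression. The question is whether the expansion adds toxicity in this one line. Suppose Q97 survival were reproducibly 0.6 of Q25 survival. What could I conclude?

I pause over a reference that makes demands of its own on the cell. If it does harm, dividing by it conceals that share of the damage. Cells with weak proteostasis can die from normal huntingtin, which is why measuring their overall vulnerability or rescue requires normalising every construct to each line's reagent-only wells.

To mislead me, though, the concealed share would have to be part of what I'm asking about. I'm asking only what the expansion adds within one line. Q25 may well kill some cells, but Q97 would still be killing more. Dividing both by a reagent-only value would leave exactly 0.6, because that value cancels.

I'll use the planned ratio, give its confidence interval across independent transfections, and conclude from such a result that the expansion adds toxicity in this knockout.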